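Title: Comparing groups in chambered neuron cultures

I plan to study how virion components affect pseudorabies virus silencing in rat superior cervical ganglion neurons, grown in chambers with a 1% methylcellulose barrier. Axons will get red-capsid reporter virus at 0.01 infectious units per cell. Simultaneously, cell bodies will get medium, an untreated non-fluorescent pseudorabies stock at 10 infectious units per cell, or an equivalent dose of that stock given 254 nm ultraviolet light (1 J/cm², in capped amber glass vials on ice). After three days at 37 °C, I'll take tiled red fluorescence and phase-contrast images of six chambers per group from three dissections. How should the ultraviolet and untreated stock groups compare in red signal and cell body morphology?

The comparison depends on ultraviolet photons reaching viral genomes. Between the lamp and the stock, they meet a cap or an amber glass wall, both essentially opaque at 254 nm. The nominal 1 J/cm² is absorbed by the container. A few survivors would be a concern after proper irradiation, but here virtually the whole dose remains infectious.

Both stocks therefore deliver about 10 live units per cell, infecting nearly every cell body. Reporter genomes arrive later by axonal transport, in a minority of neurons. Viral proteins already present can drive their expression, although competition and superinfection exclusion should limit red capsid production and its spread to neighbours. That makes absolute brightness uncertain, but affects both groups equally.

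The ultraviolet and untreated groups should thus look alike at three days, with similar, possibly sparse red signal and widespread swelling, rounding, clumping and degeneration of cell bodies. Medium controls should remain healthy and essentially dark. This match would not show that virion components alone overcome silencing. The stock should instead be irradiated as a thin layer in an uncovered dish within a biosafety cabinet, or in quartz, with loss of infectivity confirmed by plaque assay before use.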